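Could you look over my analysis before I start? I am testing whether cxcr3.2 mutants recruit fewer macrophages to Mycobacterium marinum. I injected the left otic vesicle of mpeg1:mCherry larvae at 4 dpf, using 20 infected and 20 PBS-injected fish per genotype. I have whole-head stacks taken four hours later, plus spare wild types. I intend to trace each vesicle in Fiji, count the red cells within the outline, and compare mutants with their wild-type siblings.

Enlarge those outlines before you count. By 4 dpf, macrophages drawn to the ear cross into it less readily and build up nearby. Your tracing would omit those cells and could make the genotypes look alike.

1. Run a pilot with the spare wild types, also at 4 dpf. Graph red cell density against distance from the wall for infected and PBS fish, and take the distance at which the curves join as your band width.
2. Lock that value, then expand each traced vesicle by it in Fiji.
3. Keep separate columns for the interior and the band. Their sum is your primary outcome.
4. Calculate the mean infected sum minus the mean PBS sum for each genotype, and compare the two. This handles resident and wound-attracted cells without discarding the tissue they occupy.
5. Recount with a somewhat tighter and a somewhat looser band to see whether your conclusion holds.

The size of the undercount has not been established, so film a few pilot fish from one to five hours after injection to see where their cells settle.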